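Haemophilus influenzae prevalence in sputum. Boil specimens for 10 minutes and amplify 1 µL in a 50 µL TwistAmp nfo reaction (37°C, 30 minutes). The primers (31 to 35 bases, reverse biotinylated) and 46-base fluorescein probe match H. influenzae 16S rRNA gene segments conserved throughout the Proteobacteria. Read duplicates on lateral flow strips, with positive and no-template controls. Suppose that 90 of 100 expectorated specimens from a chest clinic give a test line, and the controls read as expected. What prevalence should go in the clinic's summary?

A test line forms when a product carrying both biotin and fluorescein is captured on the strip. It therefore reports that the probe annealed, was cut by Nfo and was extended on a product of the biotinylated primer. Any species specificity must come from those oligonucleotides, and here all of them bind segments conserved throughout the Proteobacteria. Variable sequence between the binding sites is copied but never interrogated.

The main question is what else in sputum carries those sites. Expectorated material passes through the throat and mouth, collecting commensal Neisseria, Haemophilus parainfluenzae and Aggregatibacter, and chest patients may also carry Moraxella, Pseudomonas or Klebsiella. Boiling releases DNA from all of them. A few differences would offer little protection, since recombinase amplification at 37°C with long primers tolerates several mismatches, and many of these organisms may match almost perfectly.

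For this to be negligible, such bacteria would have to fall below the detection limit in most specimens. At a rough 10⁶ to 10⁸ cells per mL, 1 µL supplies 10³ to 10⁵ genomes, each with several 16S copies, against a typical limit of tens to hundreds of copies. A clinic with no H. influenzae at all could therefore easily give 90 positives. The controls would still behave, because neither contains the competing flora. Even the ten negatives are uncertain, since crude sputum can inhibit amplification and there is no internal control.

No H. influenzae prevalence should go in the summary from these data. The supportable statement is that 90 of 100 specimens were positive in a broadly reactive proteobacterial 16S assay, probably in large part from oral flora. The specimens should be retested with a species-specific assay, such as validated hpd PCR, with an internal amplification control and exclusivity checks against H. haemolyticus, H. parainfluenzae and Neisseria.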